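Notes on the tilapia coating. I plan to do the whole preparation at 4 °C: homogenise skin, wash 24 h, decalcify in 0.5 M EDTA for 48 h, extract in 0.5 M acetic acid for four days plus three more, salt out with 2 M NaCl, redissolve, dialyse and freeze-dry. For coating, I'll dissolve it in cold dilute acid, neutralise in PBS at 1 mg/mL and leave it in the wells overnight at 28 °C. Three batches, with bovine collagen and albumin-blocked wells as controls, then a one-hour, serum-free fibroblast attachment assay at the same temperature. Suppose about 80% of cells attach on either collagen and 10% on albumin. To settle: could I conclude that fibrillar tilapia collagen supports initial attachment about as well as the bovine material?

Let's follow the triple helix through the procedure, because fish collagen is less heat-stable than bovine collagen, and we could end up testing gelatin without realising it. The long acid extraction is at 4 °C, so the helix is safe there. The warmest step is 28 °C. That would unfold collagen from many cold-water fish, but tilapia is a warm-water species whose collagen melts at roughly the low to middle thirties in acid, with further stability at neutral pH and once assembled. We would need to lose several degrees of stability to be in trouble, and nothing in this preparation should cause that. The assay also stays at 28 °C.

Next we ask whether we actually get fibrils, since cells can also attach to adsorbed collagen molecules. Acid extraction without pepsin preserves the telopeptides that help assembly, and 1 mg/mL in neutral PBS overnight is ample for fibril formation. Bovine collagen assembles more slowly at 28 °C than at 37 °C, but overnight should be enough. A largely unassembled coating is therefore unlikely, although turbidity or an image would document the structure.

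Then we look at what 80% can tell us. Without serum, there is no added fibronectin or vitronectin to bridge cells to the surface, and an hour gives them little time to make their own matrix. The 10% on albumin shows that background sticking is small. We may be near the attachment plateau, which could hide differences in rate or grip strength, but that would matter only for a stronger claim than the one we are making.

So yes, we can conclude that fibrillar tilapia collagen supports initial fibroblast attachment about as well as bovine collagen, with both about 70 percentage points above background. We should state the conditions with the result: one hour, serum-free, at 28 °C.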